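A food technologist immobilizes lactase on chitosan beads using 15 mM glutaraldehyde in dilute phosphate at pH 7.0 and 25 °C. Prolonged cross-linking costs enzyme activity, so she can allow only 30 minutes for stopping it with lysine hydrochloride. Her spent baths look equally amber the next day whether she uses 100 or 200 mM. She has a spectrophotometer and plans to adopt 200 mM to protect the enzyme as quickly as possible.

**Question 1. Does her observation support that choice?**

No. Equal color the next day suggests equal final conversion but says nothing about the first half hour. Doubling lysine hydrochloride also doubles the chloride it adds, and salt appears to retard the reaction. Under conditions like hers, coloration may be quickest at about 50 mM, while 200 mM can trail even 20 mM.

**Question 2. What should she measure and calculate?**

She should adjust her stock to pH 7.0 and run replicates at 20, 50, 100, 150 and 200 mM in her own glutaraldehyde and buffer at 25 °C, watching for pH drift. Beads must be left out because they scatter light. Alongside these, she needs 50 mM lysine hydrochloride plus 150 mM NaCl, which matches the chloride of the top dose.

She then follows baseline-corrected absorbance at 437 nm every five minutes for half an hour, with further readings at one and 24 hours. The late value on which several high doses agree is A∞, and apparent conversion is X(t) = A(t)/A∞. Dividing each curve by its own last reading would make an incomplete reaction look complete. If the NaCl mixture lags toward the 200 mM curve, salt is part of the cause, although chloride and ionic strength remain indistinguishable.

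**Question 3. How should she choose, and how far can she trust the choice?**

She should take the dose with the greatest X at 30 minutes and wash the beads promptly. Even a good quench may leave roughly a quarter of the conversion unfinished, so some cross-linking continues during it.

The 50 mM figure has little data behind it, and diffusion inside beads could change the best dose. She should confirm that washed beads stop stiffening. Because they will touch food, she also needs an independent residual aldehyde assay. That assay outranks color, which overlooks colorless adducts.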